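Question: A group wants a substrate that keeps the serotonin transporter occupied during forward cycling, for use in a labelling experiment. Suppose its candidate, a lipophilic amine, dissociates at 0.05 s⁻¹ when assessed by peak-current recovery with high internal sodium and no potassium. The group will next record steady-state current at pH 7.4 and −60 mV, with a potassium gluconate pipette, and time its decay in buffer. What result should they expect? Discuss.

Model answer: The plan uses the persistence of a response to measure occupancy by a compound that can cross membranes. Such a compound fills the space behind the membrane and flows back when the outside is cleared. The response can then outlast the application even if each binding event is short.

Here the amine enters as a neutral base and reactivates transporters on its way out. The current may well linger or rebound, persuading the group to adopt a compound that actually leaves quickly. Slow peak recovery offers no confirmation, because it describes exchange mode. A substrate that takes many seconds to dissociate there can decay as fast as serotonin during forward cycling.

Laboratories have not all obtained the same result, so the group should test for the artifact. They should record at external pH 5.5 from the first cell, lowering the neutral fraction about 80-fold. Since rebinding can persist there, they should apply five to ten times Km for 5 seconds, then compare buffer washout with a switch into 100 µM cocaine completed within 100 ms, treating serotonin identically. The blocker prevents rebinding and can erase the entire apparent difference, leaving both rates near 3 s⁻¹. Only a decay that stays slow in cocaine would support choosing this candidate.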